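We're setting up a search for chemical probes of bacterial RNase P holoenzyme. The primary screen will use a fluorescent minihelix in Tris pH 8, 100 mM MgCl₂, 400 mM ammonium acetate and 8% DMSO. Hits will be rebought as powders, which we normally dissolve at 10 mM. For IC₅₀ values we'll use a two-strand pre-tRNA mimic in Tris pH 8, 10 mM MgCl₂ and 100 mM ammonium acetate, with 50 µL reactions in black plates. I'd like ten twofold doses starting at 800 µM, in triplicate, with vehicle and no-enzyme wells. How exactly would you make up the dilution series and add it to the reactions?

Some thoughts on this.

Reaching 800 µM from a 10 mM stock takes 4 µL per 50 µL reaction, giving 8% DMSO. That matches the primary screen, but tolerance there was for a single folded hairpin supported by tenfold more magnesium and fourfold more salt. The second substrate depends on two strands staying paired at low concentration and adopting a tRNA-like fold. DMSO lowers duplex melting temperatures by very roughly half a degree per percent and can also loosen tertiary structure. Losing several degrees on top of the salt reduction could impair cleavage or raise background. Vehicle wells would reveal this but could not restore the signal window. Failure is not certain, although the risk justifies using less solvent.

Compound solubility at 800 µM is the competing concern, but it affects particular compounds at the top doses, whereas solvent damage would affect every curve. Magnesium chelation is minor with 10 mM available. Since the hits arrive as powders, stronger stocks are easy to try, and a final 1% DMSO is a reasonable target.

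Dissolve each powder at 80 mM in DMSO. Put 20 µL in the first tube and serially transfer 10 µL through nine tubes containing 10 µL DMSO, ending at 156 µM. Add 2 µL of each dilution to 158 µL of enzyme in assay buffer, mix, and dispense three 40 µL portions. After a fixed preincubation, start each with 10 µL of preannealed substrate in assay buffer. Make the enzyme mixture at about 1.25 times and the substrate at five times final concentration. This gives 800 down to 1.56 µM, all at 1% DMSO. Prepare vehicle and no-enzyme wells identically.

Before dissolving the powders, confirm that 1% DMSO preserves the solvent-free rate and baseline. If a compound will not stay dissolved in stock or buffer, lower its top dose and keep the solvent at 1%.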